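In Arabidopsis Col-0, a 2°C difference within the normal growth range decides whether an RPS4 knockout shows a phenotype. In leaves infiltrated with Pseudomonas syringae DC3000 carrying avrRps4, the knockout is as resistant as wild type at 22°C but fully susceptible at 24°C, where wild type still resists. Testing only at 22°C therefore makes an important gene look dispensable. Results differ between labs, so check this in your own chambers.

The resistance gene SNC1 supplies part of the backup at 22°C. Removing it from the knockout raises bacterial growth about 30-fold, still short of full susceptibility. The remaining protection is unexplained. SNC1 activity may fall with warming, but why the backup fails at 24°C isn't established.

To measure RPS4's contribution in Col-0, grow and infect plants at 24°C, with 22°C alongside as your check. Don't assume warmer is better: at 28°C, wild type loses this resistance too. Workable conditions are four-week-old plants, eight-hour days, 70% relative humidity, 90–140 µmol photons/m²/s and infiltration at 5×10⁴ CFU/mL, with counts on days 0, 2 and 4.

At both temperatures, infect wild type and knockout with effector-carrying and empty-vector bacteria. Protection is the drop in log count with the effector, relative to empty vector. Match humidity and light, and repeat with the chambers swapped, so that a chamber difference cannot pass for a temperature effect. To test a suspected backup, add its single mutant and the double mutant.

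The shift is absent in the Ws-0 accession, where an RPS4 mutant keeps roughly tenfold protection at both 22°C and 24°C. The RLD accession, whose RPS4 is naturally defective, is fully susceptible at both. The shift isn't established for other receptors, other Col-0 RPS4 knockout alleles, or spray and dip inoculation. Still, retest any resistance-gene knockout's null result before attributing it to fixed redundancy. The first thing to try is comparing your usual temperature with a warmer one at which wild type still resists.

Then decide from the pattern, reporting temperature and accession with each result. If wild type lacks protection, cool down or troubleshoot the assay. If the knockout loses protection equally at both temperatures, either will do. If it keeps full protection at both, either a backup works at both or the gene plays no part. If it loses more protection at the warmer temperature, measure the gene's contribution there and report both results.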